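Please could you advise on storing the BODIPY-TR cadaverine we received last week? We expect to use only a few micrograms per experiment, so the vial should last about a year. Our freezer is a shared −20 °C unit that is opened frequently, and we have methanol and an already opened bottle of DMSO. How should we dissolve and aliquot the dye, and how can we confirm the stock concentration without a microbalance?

I would dissolve the whole vial in methanol, measure the concentration by absorbance, and store it as dried single-use aliquots. These tolerate a busy freezer well, and you avoid the opened DMSO, which will have absorbed water.

1. Let the vial reach room temperature before opening, and spin it briefly. Working in dim light, add methanol directly to give about 1 mM, using the labelled mass and molecular weight. There is no need to weigh anything.
2. Dilute a sample about 1 in 200 in methanol and scan it against a methanol blank. The peak should be near 590 nm. Divide the absorbance by the path length and the extinction coefficient on the supplier's certificate of analysis, then multiply by the dilution factor. Make two or three independent dilutions, aiming for an absorbance between 0.1 and 1.
3. Dilute the stock so that one experiment's worth is 10 to 20 µL, and dispense it into amber screw-cap tubes. Pre-wet the tip and keep the stock capped, because methanol drips and evaporates quickly. If that means too many tubes, dry the remainder in a few larger portions to subdivide later.
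4. Dry the aliquots under gentle nitrogen or in a vacuum concentrator without heat. Keep them in a sealed, lightproof box with desiccant at the back of the freezer.
5. For use, warm one tube before opening, redissolve the dye fully in methanol, and dilute into buffer that day. Keep the final methanol at or below about 1% and equal across wells.

If you cannot dry them, methanol aliquots in tightly sealed tubes are reasonable, provided you recheck the absorbance, since evaporation concentrates them. Fresh anhydrous DMSO is a good alternative if you prefer ready-to-use aliquots.

Record the spectrum of one redissolved aliquot now and compare it every few months. Your usual positive control is also worth tracking, as absorbance alone will not reveal every form of degradation.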